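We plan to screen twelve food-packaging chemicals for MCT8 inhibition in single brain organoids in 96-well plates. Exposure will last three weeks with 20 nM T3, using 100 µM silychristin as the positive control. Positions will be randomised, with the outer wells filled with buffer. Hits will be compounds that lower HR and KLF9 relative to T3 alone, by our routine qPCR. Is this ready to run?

Edge evaporation is what most people would ask about in a three-week plate assay, but your layout already deals with it. Look instead at the hit rule, which scores an upstream process by assuming which way a remote consequence will move. In living tissue, parallel routes and regulation intervene between the two. If the assumed direction is wrong, a screen discards the very things it was built to find.

Your process is transport, and your consequence is transcription. Under these conditions silychristin can raise HR and KLF9 above T3 alone. LAT1 and LAT2 may admit enough hormone to sustain signalling, though that doesn't explain a rise. Your control would appear to fail, and chemicals acting like it would be cleared. Reversing the rule won't identify MCT8 inhibitors either, since deiodinase inhibition also raises these genes.

Drop the requirement for lower expression and score reduced T3 depletion. Alongside vehicle, T3 alone and silychristin, include organoid-free T3 wells and T3 with 30 µM iopanoic acid. Pretreat for 24 hours. At the end, measure T3 by ELISA at a fixed time, 48–72 hours after the last complete change, and calculate 1 − (T3 with organoid / T3 without).

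Set cutoffs in pilot batches of your line, accept only runs where silychristin clearly reduces depletion, and check hits for shrinkage and apoptosis. Retest hits by LC-MS/MS, using six to ten organoids in 4 mL. An unchanged balance of 3,3′-T2 and 3′-T1 suggests transport inhibition, while a strong shift towards T2 suggests deiodinase inhibition.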